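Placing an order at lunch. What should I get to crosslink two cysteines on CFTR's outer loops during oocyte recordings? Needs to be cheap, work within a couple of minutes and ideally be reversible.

Get copper(II) sulfate and 1,10-phenanthroline, plus DTT for reversal. All are cheap, and copper phenanthroline usually links nearby cysteines within a couple of minutes. Peroxide is cheap too, but can irreversibly oxidize unpaired cysteines and exaggerate the effect.

1. Make stocks of 100 mM copper sulfate in water and 300 mM phenanthroline in ethanol.
2. Activate CFTR to a plateau, apply fresh 5 mM DTT for three minutes to open any spontaneous disulfides, and wash well.
3. Try 1 µM copper alone for about 40 seconds, which may link a very close pair while sparing the controls. If no change survives washing, apply 10 µM copper with 30 µM phenanthroline, freshly mixed in recording solution, for one to two minutes. Go up to tenfold higher if needed.
4. Wash with 1 mM EDTA in solution that retains some free divalents, because bound copper can mimic a disulfide. Add EDTA to the order if you have none.
5. Reverse with 10 mM DTT for about five minutes. Keep it in a separate perfusion line, since copper rapidly oxidizes it.

Run both single mutants and the background construct alongside, since even dilute copper inhibits some channels. DTT also strips metals, so reversal alone doesn't prove a disulfide.

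If the budget allows, add a bifunctional MTS reagent such as M3M or M8M. These are better when the cysteines are too far apart to bond directly, work quickly at around 10 to 100 µM, and also reverse with DTT. They hydrolyze in water, so freeze aliquots in dry DMSO and dilute just before use.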